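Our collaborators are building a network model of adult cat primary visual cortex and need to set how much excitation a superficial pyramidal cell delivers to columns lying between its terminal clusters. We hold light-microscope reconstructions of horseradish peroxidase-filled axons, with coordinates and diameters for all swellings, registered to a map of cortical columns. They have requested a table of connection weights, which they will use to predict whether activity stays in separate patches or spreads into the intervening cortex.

Weights proportional to raw swelling counts would give the intervening columns about 1.8 times too much input from these axons, and could make activity spread when it should stay patchy. Those columns are crossed by straight linking segments, where only about half the swellings form synapses. The rest have mitochondria but lack vesicles. We will therefore build the table as follows.

1. We will assign every swelling to either a branched, bouton-rich cluster or a straight, sparsely beaded link, keeping separate counts for each column. Diameters and the inclusion threshold will be documented, because many link swellings are tiny and the conversion probably depends on which are admitted.

2. Synapses per column will be S = 1 × cluster swellings + 0.55 × link swellings. This is the decisive step, since it nearly halves input between clusters even if the whole-cell total barely moves. It will cover myelinated and unmyelinated links alike, but no counts already limited to verified synapses.

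3. We will supply additional tables using link fractions of 0.4 and 0.7, and the simulation will be run with all three. If its prediction changes, we will call the question unresolved. The evidence behind the fraction is sparse, so even this range may be too narrow.

4. If tissue permits, we will pick swellings of every counted size under the light microscope, from both compartments in several cells. Each will be sectioned completely for electron microscopy and scored for vesicles and a postsynaptic density. Nonsynaptic swellings will stay in the denominator, and cells will be compared before pooled fractions replace the defaults.

5. Each weight will equal S times a common strength per synapse. Link synapses will receive no further discount, because their postsynaptic densities appear similar in size, although equal physiological strength remains an assumption. About four-fifths of contacts will go to spiny neurons in both compartments.

Reusing the table for another species, age, cell type or label will require fresh calibration.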